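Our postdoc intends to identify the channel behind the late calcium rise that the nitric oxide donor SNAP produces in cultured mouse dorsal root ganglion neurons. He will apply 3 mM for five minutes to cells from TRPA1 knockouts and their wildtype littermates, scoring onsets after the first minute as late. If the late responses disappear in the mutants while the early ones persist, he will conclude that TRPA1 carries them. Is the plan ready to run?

The thing to ask of such a design is whether deleting one channel could also remove responses carried by another. That does happen in unsensitized mouse sensory cultures when the deleted gene is TRPV1. Those neurons lose their early SNAP responses and nearly all the late ones too, although a TRPV1 antagonist applied just beforehand leaves most late responses in place. The picture varies between groups working with different agonists, so anyone interpreting a TRPV1 knockout this way should check it against acute blockade in their own cells.

His mice, however, lack TRPA1, and the extra loss runs in only one direction. TRPA1 deletion largely preserves the early, TRPV1-mediated response. His own criterion requires those early responses to persist, which would also show that the SNAP is active and that TRPV1 can still answer it. A missing late phase would therefore mean just what he takes it to mean.

He should run the comparison as written and, if the late responses vanish, attribute them to TRPA1.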